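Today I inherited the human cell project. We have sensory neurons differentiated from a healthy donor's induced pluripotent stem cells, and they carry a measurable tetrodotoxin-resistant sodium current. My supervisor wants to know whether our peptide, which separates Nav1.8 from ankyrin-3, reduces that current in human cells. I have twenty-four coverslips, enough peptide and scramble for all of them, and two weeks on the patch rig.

Ordinarily I would treat, wait and patch, but that would test the peptide in the very state where it is expected to do nothing. In rodent neurons, this interaction matters for conductance after sensitization or injury. A flat result from quiet human cells could be mistaken for a species difference.

The rodent evidence is limited, and I cannot assume it transfers. I will spend my first coverslips checking that the current is really Nav1.8 and that cAMP stimulation increases conductance. Total sodium conductance should be the easier place to see a rise.

If it does, I will apply a nontoxic dose of peptide or scramble for 24 hours, then 250 µM 8-Br-cAMP for 30 minutes at 37°C, and patch straight away in 500 nM tetrodotoxin. Each coverslip needs its own timer and an equally short session. Some will stay unstimulated so I can examine both states.

My answer will come from the stimulated pair, adjusted for differentiation batch. If the controls never sensitize, I must report a negative result as inconclusive.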